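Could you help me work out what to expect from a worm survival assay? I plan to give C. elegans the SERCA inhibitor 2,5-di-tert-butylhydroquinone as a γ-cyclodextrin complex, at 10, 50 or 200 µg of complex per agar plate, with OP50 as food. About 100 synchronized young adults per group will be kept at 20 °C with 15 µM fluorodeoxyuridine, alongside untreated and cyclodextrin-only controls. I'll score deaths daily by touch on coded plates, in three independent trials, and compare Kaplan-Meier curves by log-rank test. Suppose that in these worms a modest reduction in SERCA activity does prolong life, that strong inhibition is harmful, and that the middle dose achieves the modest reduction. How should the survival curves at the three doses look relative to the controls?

My starting point is that a touch assay records when worms stop responding, whatever the reason. A SERCA inhibitor could weaken muscle enough to make a living worm look dead, but that would require near-complete paralysis. I would not expect that with modest inhibition, and checking head movement and pharyngeal pumping should settle doubtful cases at the top dose.

I also wonder whether a hydroquinone could extend life through redox chemistry even with no effect on the pump. Assuming a 1:1 complex, the inhibitor is about 15% of the mass, so a 10 mL plate contains roughly 0.7, 3 or 13 µM, although exposure in the lawn may be higher. Direct antioxidant effects generally call for considerably larger doses, and a few micromolar adds little against millimolar cellular glutathione. Stress signalling by the oxidised compound remains possible, but to overturn the prediction it would have to cancel the benefit you have stipulated, and I see no reason to expect that. Survival curves alone would not prove the mechanism, which would need something like a loss of added benefit under partial sca-1 knockdown.

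The carrier amounts to only about 13 µM at most when averaged over the plate. I expect little effect from it, and your cyclodextrin-only group would reveal one.

I therefore expect the untreated and cyclodextrin curves to overlap, the 10 µg curve to lie on or slightly to the right of them, and the 50 µg curve to show the clearest rightward shift and longest median survival. At 200 µg, the benefit will most likely shrink or reverse. That curve will fall to the left of the controls if the fourfold increase reaches strong inhibition, which your assumptions leave open. Overall, lifespan should follow an inverted U with its peak at the middle dose.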